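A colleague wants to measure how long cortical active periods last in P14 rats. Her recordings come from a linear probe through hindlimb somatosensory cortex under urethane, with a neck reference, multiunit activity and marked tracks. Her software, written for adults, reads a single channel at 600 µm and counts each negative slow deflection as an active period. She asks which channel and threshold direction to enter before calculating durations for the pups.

The detector assumes that its channel goes negative during activity, so we must derive where that holds.

Write the slow voltage approximately as V(z,t) = a(t)[D(z) + M(z)], where a is network activity, z is depth, and D and M are the fields of the deep and middle-layer generators. Each is negative near its synaptic sink and positive where current returns. The reversal occurs where D + M = 0.

In adults M is strong, placing the reversal near 400 µm and the largest negativity in layer V. At P14–16 M is immature, so D dominates. The reversal becomes gradual and lies at about 750–900 µm, in layers IV–V, with the largest negativity in layer VI.

It follows that 600 µm is negative during adult activity but positive during pup activity. Her detector would tend to time the gaps. Scaling the depth down cannot help, because layer thickness is already adult-like and the zero has moved deeper.

She should therefore choose the channel as follows.

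1. Align each recording to the pia and compute mean squared 0.5–3 Hz voltage at every depth.
2. Find the broad trough, verify opposite signs across it, and note its median depth and spread across pups.
3. Locate layer VI from the tracks, dividing histological depths by √(area after processing/area before). Expect a suitable contact at roughly 1,500–1,600 µm. At P14, deep power may have no clear peak to guide her.
4. If uncertain, calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h² for contact spacing h, and look for deep sinks.
5. Detect negative deflections on that layer VI contact, resetting the threshold for the much weaker signal, and measure their durations.

The depths are supported by little evidence beyond this area and anaesthetic. She should confirm in each pup that detected periods coincide with multiunit firing.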